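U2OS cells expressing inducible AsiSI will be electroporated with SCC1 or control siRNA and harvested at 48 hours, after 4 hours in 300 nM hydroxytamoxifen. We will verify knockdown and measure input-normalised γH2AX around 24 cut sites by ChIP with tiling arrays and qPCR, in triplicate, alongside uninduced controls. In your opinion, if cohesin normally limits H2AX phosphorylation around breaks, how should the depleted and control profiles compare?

I start from the prediction itself: if cohesin restrains H2AX phosphorylation, removing SCC1 should give more γH2AX per break. That could appear as a taller profile, a wider one or both, depending on whether cohesin dampens phosphorylation within a domain or sets its edges.

What gives me pause is that ChIP averages over cut and uncut copies of each site. If depletion made AsiSI cut more often, I would see more γH2AX with no change in the response to each break. To explain a 1.5-fold rise, though, cutting would need to rise by roughly half, say from 20% to 30% of copies, across many sites. AsiSI cleavage depends largely on CpG methylation, local accessibility and nuclear enzyme levels. Both groups share the cell line, electroporation and induction, and I see little reason for two days of SCC1 depletion to shift those factors so much in one direction. I consider this unlikely, and qPCR across a few sites in the input DNA would check it cheaply.

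I also wonder whether cohesin loss raises γH2AX by itself, through replication or mitotic problems. That damage should be scattered rather than centred on AsiSI sites, and the uninduced depleted cells will reveal it, so it should not mimic a break-specific gain.

I therefore expect the depleted cells to show higher induced γH2AX than controls around most of the 24 sites, on both arrays and qPCR. The gain will probably be moderate and lie mainly within the existing domains, which span hundreds of kilobases to a megabase or two, especially where cohesin normally binds. Some domains may also widen if cohesin helps set their boundaries, but the hypothesis does not require that. Uninduced profiles and regions far from cuts should remain low and similar in both groups.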